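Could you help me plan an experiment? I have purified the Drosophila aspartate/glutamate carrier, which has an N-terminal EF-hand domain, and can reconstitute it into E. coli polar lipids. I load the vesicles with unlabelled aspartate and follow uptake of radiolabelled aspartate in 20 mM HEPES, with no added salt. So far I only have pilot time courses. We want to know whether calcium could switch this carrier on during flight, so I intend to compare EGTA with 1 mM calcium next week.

Put magnesium in both conditions before you run this. Your lipids are anionic, and divalent cations supply their counter-charges. In salt-free buffer, EGTA alone can abolish uptake, apparently by destabilising the vesicles. Calcium then restores it, even for an unregulated carrier.

1. Treat your buffers with Chelex at 3 g/L before adding magnesium. Check residual calcium by ICP-MS if you can.
2. Strip the protein for 30 minutes with 50 mM each of EGTA and EDTA. Desalt into 5 mM EGTA, omitting EDTA because it binds magnesium strongly.
3. Reconstitute with 5 mM EGTA and about 3 mM ultrapure MgCl₂. Include magnesium during gel filtration and washing.
4. Make the calcium-free buffer from 20 mM HEPES at pH 7.4, 5 mM EGTA and enough MgCl₂ for about 1.5 mM free. Total metal = free + total EGTA × free/(Kd + free), using the apparent Kd for your pH, temperature and ionic strength.
5. For 1 mM free calcium, include about 6 mM CaCl₂ and readjust the pH. Calcium now saturates the EGTA, so about 1.5 mM total MgCl₂ matches the free magnesium.
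6. Assay the transport domain alone in both buffers. Similar stimulation would mean that the EF hands are not responsible. If it is inactive without calcium, titrate magnesium until uptake plateaus, and use that free concentration in both buffers.
7. Assay a folded mutant with alanines replacing the calcium-coordinating residues. Full activity argues against magnesium or leftover calcium activating that site.
8. Divide initial rates by the moles of protein incorporated.

Conclude that the fly carrier is regulated only if the wild type responds with magnesium present and neither control does. The evidence for this artefact comes from one carrier, citrin, so your truncated construct is the essential check. Destabilisation is an inference that you could test with a leakage assay. If you move to aspartate/glutamate exchange, also control the membrane potential.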